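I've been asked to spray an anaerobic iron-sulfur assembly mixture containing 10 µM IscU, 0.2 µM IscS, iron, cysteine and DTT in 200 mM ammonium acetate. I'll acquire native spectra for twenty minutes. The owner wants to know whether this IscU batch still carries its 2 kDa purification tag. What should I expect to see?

An enzyme will be working in a huge excess of one salt, and such bystanders can change reaction rates. Tris does this to a reduced form of vitamin B12 on the protein CarH, hastening its oxidation, possibly by reacting with it. Acetate does inhibit assembly on IscU, so for kinetics I'd want formate and an optical benchmark.

But slow assembly can only mislead me if my answer depends on how much cluster forms. A cluster adds about 175 Da, nowhere near 2 kDa, so I can recognise the tag on loaded or empty protein. I'll spray in acetate as planned. I expect mostly cluster-free IscU, near its calculated mass if cleaved and about 2 kDa heavier if not.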